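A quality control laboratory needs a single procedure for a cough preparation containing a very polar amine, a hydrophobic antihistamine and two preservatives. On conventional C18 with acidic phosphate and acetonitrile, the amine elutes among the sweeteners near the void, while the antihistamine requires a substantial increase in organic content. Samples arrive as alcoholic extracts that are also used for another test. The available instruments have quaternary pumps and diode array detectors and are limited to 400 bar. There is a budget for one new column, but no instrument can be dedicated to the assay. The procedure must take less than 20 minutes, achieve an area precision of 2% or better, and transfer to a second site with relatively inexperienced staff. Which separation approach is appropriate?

I would buy a mixed-mode reversed-phase/cation exchange column, about 150 × 4.6 mm with 3 to 5 µm particles. Cation exchange pulls the polar amine away from the sweeteners, while hydrophobic retention handles the preservatives. Choose weak cation exchange so that the antihistamine elutes reasonably quickly.

Start scouting at 1 mL/min and 30 °C with ammonium phosphate at pH 3, increasing acetonitrile from 10 to 60% and buffer from 10 to 30 mM over ten minutes, followed by seven minutes of re-equilibration. Confirm that the exchanger is charged at this pH and that the buffer stays dissolved. Salt and pH mainly move the amines, while acetonitrile positions the preservatives.

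Dilute an aliquot of each extract fivefold with starting eluent and inject about 5 µL, since alcohol distorts early peaks. For transfer, specify two premixed eluents by weight, test a second column lot, and set suitability limits of resolution above 2 and area RSD below 1%.

If the amine needs only slightly more retention, perchlorate or hexafluorophosphate on your existing C18 is a good alternative that tolerates gradients. Start around 20 mM and keep the dilution step, since at low salt even tiny alcoholic injections may give variable peak shapes. Alkylsulfonates equilibrate too slowly for this gradient on shared instruments, and HILIC would barely retain the preservatives.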